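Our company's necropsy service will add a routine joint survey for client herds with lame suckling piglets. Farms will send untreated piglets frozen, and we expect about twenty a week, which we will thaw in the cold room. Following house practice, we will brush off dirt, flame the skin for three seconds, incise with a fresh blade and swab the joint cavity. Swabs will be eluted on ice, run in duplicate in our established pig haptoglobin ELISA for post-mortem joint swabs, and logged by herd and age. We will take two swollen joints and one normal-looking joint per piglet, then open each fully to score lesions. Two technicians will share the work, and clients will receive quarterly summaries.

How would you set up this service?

Flaming and a fresh blade are habits from bacteriology, where the aim is to recover live organisms without skin contaminants. A frozen piglet with little tissue over its joints would be a doubtful subject for that, but you are measuring a fairly robust host protein, so nothing needs to survive. Three seconds of flame on cold skin seems very unlikely to heat the cavity enough to denature haptoglobin, and one freeze followed by a cold thaw should preserve it well.

Haemolysis is a more credible risk, since thawed tissue leaks haemoglobin, which binds haptoglobin and can affect its measurement. That would worry me most with a haemoglobin-binding colour assay or a serum kit being tried on swabs for the first time. Yours is an ELISA already established for post-mortem joint swabs, where some blood and tissue fluid are normal. Freezing may add to that background, but the normal-looking joint goes through the same handling, and I would not expect the effect to erase a strong inflammatory difference.

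Baseline haptoglobin also changes over the first weeks of life, and a systemically ill piglet may have raised levels in every joint. Logging age and sampling within the same animal allow for both, while opening each joint will reveal swellings that lie outside the cavity and lesions in apparently normal joints. Swabs collect variable volumes, so small differences will mean little, but that is tolerable for herd summaries backed by lesion scores. Sixty swabs a week in duplicate amount to about two plates, which two technicians can manage.

I would set the service up as you describe, house preparation included. It should give clients a sound picture of joint inflammation in the piglets they submit.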